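Calcofluor staining is meant to tell whether fungal spores have entered airway cells. The dye cannot reach engulfed spores, so dim ones are scored as inside. Yet spores outside also stain weakly, probably because the cells halt their germination and leave less wall to stain. Uptake is greatly overestimated.

A stress reporter in fly larvae is meant to show which cells respond when tissue is killed. After prolonged killing and a recovery period, only survivors appear to respond, probably because cells far into death have lost their reporter.

In both assays, the experimental conditions probably weaken the signal, and that weakness is given another meaning. Users booking our microscopes should bear this in mind with requests like the following.

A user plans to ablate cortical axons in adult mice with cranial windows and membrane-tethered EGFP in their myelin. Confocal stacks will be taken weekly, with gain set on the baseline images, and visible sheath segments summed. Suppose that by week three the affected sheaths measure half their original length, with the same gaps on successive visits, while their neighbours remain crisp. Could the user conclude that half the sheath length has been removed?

This measurement also gives darkness a meaning, although the experiment itself may dim things that are still there. Gain chosen on healthy sheaths resembles a threshold chosen on freely growing spores, and altered membrane could go unseen like the dying fly cells. Removal would then be exaggerated. Crisp neighbours and recurring gaps offer no protection, since only affected sheaths dim, and they can stay dim. Rescheduling helps in flies, but this user needs better detection at week three.

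After axon loss, bright pieces of sheath can remain linked by thin membrane that two-photon imaging reveals and confocal can miss. Half is therefore a likely lower bound on what remains, with an error of unknown size. Book the two-photon system for the whole series, at 920 nm with 1.5 µm z-steps. Set power, averaging and threshold on pilot sheaths that have already lost their axons. Trace through dim links, subtracting only shortened ends and signal-free gaps longer than about 1.5 µm.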